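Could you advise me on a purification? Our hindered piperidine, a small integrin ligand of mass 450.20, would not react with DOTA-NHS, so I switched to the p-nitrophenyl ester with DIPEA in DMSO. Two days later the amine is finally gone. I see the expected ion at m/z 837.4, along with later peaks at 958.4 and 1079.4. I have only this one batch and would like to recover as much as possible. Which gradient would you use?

The biggest gain should come before the gradient. Your later ions are successive steps of 121 above the product, which fits the conjugate with one and two additional p-nitrophenyl groups on the chelator. Look for a third at m/z 1200.4. Even a perfect separation would lose all that material, whereas heat can convert it to the compound you want.

Since this is your only batch, warm a small aliquot first to make sure the ligand survives. If it does, stir the whole reaction at 70 °C for three hours, with the DIPEA still there and no acid added.

Then inject a cooled sample. You want 837.4 to rise as the heavier ions disappear. Should any linger, continue and sample every hour, stopping if breakdown products emerge. I cannot promise a particular gain, so compare your traces from before and after.

Finally, cool, remove the solvent and use a water/acetonitrile gradient with 0.1% TFA on C18. The 317 nm channel will reveal p-nitrophenol. Freeze-dry the adduct-free, metal-free fractions that reach 95% purity.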